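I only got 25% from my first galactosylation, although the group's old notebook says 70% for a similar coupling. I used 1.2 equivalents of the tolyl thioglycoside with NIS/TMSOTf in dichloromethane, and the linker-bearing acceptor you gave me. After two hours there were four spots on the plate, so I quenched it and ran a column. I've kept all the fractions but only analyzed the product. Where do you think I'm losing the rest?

My first guess is that moisture hydrolyzed some of the donor, leaving acceptor unreacted, since 1.2 equivalents gives little margin. Your fractions can settle it. Run them beside both starting materials, then weigh each component and get a mass spectrum and proton NMR.

1. Recovered acceptor plus donor hemiacetal means water. Coevaporate both partners with toluene, stir for an hour over freshly activated 4 Å sieves, and use 1.5 equivalents of donor.
2. If both starting materials remain, activation stalled. Use fresh NIS (1.2 equivalents per donor) and fresh TMSOTf (0.1 to 0.2 equivalents), warming from −30 toward 0 °C.
3. Another spot with the product's mass is the other anomer or, with a 2-O-acyl donor, an orthoester. More acid and time usually rearrange the orthoester. Acetylated acceptor is a related problem, which a benzoylated donor reduces.
4. If little acceptor survives, check the linker's structure for sulfur or an alkene, since NIS attacks both. If it has either, this becomes my top suspect. Even a thioacetate is at risk. For that, try using up the promoter first: activate the donor alone at −78 °C with AgOTf (3 equivalents) and p-toluenesulfenyl chloride (1.0 equivalent), adding the acceptor once TLC shows no donor. Otherwise, I'd switch to a trichloroacetimidate donor with catalytic TMSOTf.

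Check too whether the notebook's 70% used the same linker and protecting groups. If the weights fall short, flush the column, if you still have it, with 10% methanol in dichloromethane. Next time, run a TLC every 15 minutes and save some crude for NMR.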